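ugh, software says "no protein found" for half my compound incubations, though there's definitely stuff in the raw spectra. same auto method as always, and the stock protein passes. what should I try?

Most likely the auto method is deconvoluting the wrong thing, because compound or DMSO signal dominates its peak picking. Open one failure, sum only the scans where protein elutes, and look for a charge ladder.

If it's there, deconvolute manually, excluding the low m/z compound ions and widening the output range by a few kDa for multiple adducts. Relax the intensity threshold and any expected-mass filter, since modified protein may be rejected. Check that the input m/z range covers the ladder too, since spraying with roughly 5 to 15% DMSO can lower charge and push it to higher m/z, though not on every setup. Then save those settings and reprocess the batch.

If there's no ladder, run protein with DMSO alone in assay buffer. If that fails too, desalt or reduce the DMSO. If it passes, suspect the compounds: precipitation, suppression or heavy labelling. Try fivefold less compound and a shorter incubation, and don't score the failures as non-binders.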